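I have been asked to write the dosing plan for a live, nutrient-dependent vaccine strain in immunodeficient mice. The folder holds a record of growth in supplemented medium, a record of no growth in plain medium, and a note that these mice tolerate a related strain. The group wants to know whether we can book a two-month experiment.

What do those records tell me? They argue against revertants, but a mouse is not nutrient-free medium. Our strain could keep its mutation and still divide on traces. I cannot borrow the relative's safety record either, because related auxotrophs can differ by tens of times in how much nutrient they need.

So my first job is to compare them directly. I will wash both twice and set up duplicate cultures with zero supplement and a broad twofold series, on three separate occasions. I will plot growth against concentration and mark where it first exceeds the zero control and where it levels off. If ours starts far below the relative, I will assume slow replication in mice and recommend the stricter strain.

I have no validated cutoff, so I also need a pilot of at least four weeks with our dose and genotype, wild-type controls and humane endpoints. I will follow burden through the second week and retest recovered organisms for nutrient dependence. I will measure cytokines too, since inflammation can kill at low burdens. The booking can wait.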